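Gene-flow tests estimate whether DNA has crossed between species. For weak signals from single sequences, different trios of species may give the same verdict, while adding species or other exchanges overturns it, possibly through poorly estimated population sizes. Generally, checks that retain a simplification cannot measure its effect.

Exercise.

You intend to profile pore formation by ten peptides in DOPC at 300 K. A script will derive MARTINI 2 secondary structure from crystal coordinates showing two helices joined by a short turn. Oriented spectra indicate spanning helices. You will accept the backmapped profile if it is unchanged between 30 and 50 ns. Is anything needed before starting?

Solution. Comparing two durations is like comparing two trios, since the underlying simplification stays put. Here it is the script's assumption that crystal structure carries over to the pore.

The turn loses its helical restraints, so peptides can enter as U shapes and stay that way for microseconds. Both time points would then overstate the free energy, perhaps by tens of kJ/mol, and you would accept the profile.

Your spectra offer a guide that the gene-flow test lacks. Override the script and mark every residue as helical. Equilibrate each window for 500 ns before backmapping. The effect has not held in every lab, so count U-shaped and spanning peptides before and after conversion, and compare a hinged preparation if you can afford one.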